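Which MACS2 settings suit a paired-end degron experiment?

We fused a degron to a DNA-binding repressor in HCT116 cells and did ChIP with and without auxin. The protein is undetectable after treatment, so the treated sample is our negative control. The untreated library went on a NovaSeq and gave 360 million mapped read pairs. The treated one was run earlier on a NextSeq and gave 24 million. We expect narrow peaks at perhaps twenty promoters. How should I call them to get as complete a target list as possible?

The natural first move is to hand MACS2 both BAM files and let it normalize them. With so few sites and a fifteenfold gap in depth, that could cost you about half your peaks. Its internal scaling is not equivalent to having fewer reads. One unproven explanation is that duplicate removal caps narrow peaks while background keeps accumulating.

Your depleted sample plays the role of a knockout, so I would do this.

1. Check fragment length. Single-end data need strand cross-correlation, but your pairs supply it directly if you use `-f BAMPE` throughout.

2. Make five random ChIP subsets near the control's depth, up to about 1.5 times its size. This is the step that matters most. The fraction is target divided by total, so `samtools view -b -s 1.08 untreated.bam > sub1.bam` keeps 8%, or about 29 million pairs, with mates together. Repeat with 2.08 through 5.08. Sample before removing duplicates.

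3. Call each subset against the auxin sample at q = 0.05. Call the whole library as a diagnostic, and set its list aside if it is shorter.

4. Call the subsets again with `-p 0.001 --scale-to large`. Single-end users should add `--nomodel --extsize L`, where L is fragment length. Most candidates will be noise.

5. Run irreproducible discovery rate (IDR) analysis on all ten pairs of relaxed lists, keeping peaks that consistently pass 0.01.

6. Compare these with the default subset calls. Agreement suggests that strict thresholds are not hiding sites. Otherwise, vary the subset depth and look for a stable list.

7. Browse both tracks near related genes, reporting any weak additions separately.

Subsets inherit their library's artifacts, so confirm sites in a fresh culture or by ChIP-qPCR with and without auxin. Support for this approach is limited and comes from an early MACS2 release, which is why you should measure your own loss in step 3.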